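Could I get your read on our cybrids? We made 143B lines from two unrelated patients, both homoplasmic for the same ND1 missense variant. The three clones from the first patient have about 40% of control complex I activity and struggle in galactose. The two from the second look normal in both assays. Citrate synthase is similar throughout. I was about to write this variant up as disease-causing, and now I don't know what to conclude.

Hold off on calling it disease-causing. My best bet is that the two patients' mtDNAs differ somewhere else that matters. Cybrids inherit the whole mitochondrial genome, so the first patient may carry a second variant that causes the defect, or a background that exposes a mild ND1 effect. Three concordant clones make a nuclear quirk less likely, though still possible if they came from one fusion.

I would deep sequence the entire mtDNA from all five clones at their current passage. Compare haplogroups and look for private or heteroplasmic variants, especially in complex I and tRNA genes. This also checks that the normal clones still carry your variant, ruling out a mix-up or residual host mtDNA. Alongside that, measure copy number by qPCR, since citrate synthase can look normal despite incomplete repopulation, and run STR profiles to confirm the 143B nucleus.

If copy number is low, passage for a few more weeks with uridine and pyruvate, then retest. If nothing explains the split, repeat both fusions into one batch of rho-zero cells, with about five clones each and haplogroup-matched controls. A defect that follows the first patient's mtDNA again is convincingly mitochondrial.

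For now, report a variant of uncertain significance. Normal cybrids don't prove it harmless, because 143B cells can mask mild defects. A maternal relative sharing the background but lacking the variant would be especially informative.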